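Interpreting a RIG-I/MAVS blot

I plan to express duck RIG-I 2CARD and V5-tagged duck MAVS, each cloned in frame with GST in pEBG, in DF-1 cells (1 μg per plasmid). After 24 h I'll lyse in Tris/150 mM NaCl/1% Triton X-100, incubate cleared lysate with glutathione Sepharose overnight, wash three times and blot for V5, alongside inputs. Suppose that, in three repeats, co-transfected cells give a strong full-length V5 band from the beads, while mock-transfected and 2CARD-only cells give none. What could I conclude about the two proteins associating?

Glutathione Sepharose captures any protein carrying folded GST. A pull-down demonstrates association only when the bait has GST and the prey lacks it, so that the prey must reach the beads through the bait. Here both inserts are in frame with GST in pEBG. Your prey is therefore a V5-tagged GST-MAVS fusion, which binds the beads directly.

You could conclude that this fusion is expressed, extracted and captured, but nothing about whether it associates with 2CARD. Mock and 2CARD-only cells contain no V5 protein, so their blank lanes show only that the antibody is specific. Three repeats would reproduce the same direct capture, and a MAVS-only sample should give a strong band too.

One might ordinarily worry about overexpressed MAVS sticking nonspecifically to GST or Sepharose, but no such stickiness is needed here, and harsher washing would not solve the problem. GST also dimerises, so simply switching to a V5 immunoprecipitation with these constructs could bring the proteins together through their tags.

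Reclone V5-MAVS into a vector without GST. Then compare its recovery when co-expressed with GST-2CARD, with GST alone and with no bait, checking for similar MAVS inputs and blotting for GST to confirm bait capture. Clear enrichment with GST-2CARD over both controls would support association in the lysate, although it would not establish direct contact.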